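In superparamagnetic clustering of protein sequences on a mutual K-nearest-neighbour graph, it is natural to raise K for more coverage, recluster everything and blame any extra errors on the newcomers. Instead, when PDB sequences scored against SCOP domains go from K=20 to all neighbours, most added errors arise among sequences that were already clustered. Coverage grows by only a few percent, but errors grow by over a third. Newcomers are labelled correctly about nine times in ten, although their error rate is about twice that at K=20. Why the earlier assignments deteriorate isn't established.

Large fixed K also loses accuracy on SwissProt and bacterial genomes, where going from K=20 to all neighbours even reduces coverage. Don't assume that the errors divide the same way there, over other K ranges or with other algorithms. Before attributing them, score the shared, gained and lost sequences separately.

To extend coverage, raise K in stages. Discard pairs with E-values above 0.1 and use distances d = −1/log10(E). Start at K=2 and scan temperature upwards from 0.0001 to 2. It works to use 20 spin states, temperature steps of 0.01 and 200 warm-started iterations per step, linking neighbours whose spin correlation exceeds 0.5. Extract the leaf clusters, which melt without splitting into two or more subclusters of a minimum size, such as three. Freeze their assignments and replace each leaf with the member having the smallest summed distance to the others. Cluster these representatives with all unassigned sequences at K=6, then repeat at 20, 64 and all neighbours.

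On PDB and SwissProt, expect staging to cover roughly 5–10% more sequences than fixed K=20, with an error rate about a sixth to a third lower. On whole bacterial genomes, expect similar coverage to K=20 with about a third fewer errors. Staging is also the place to start for similar protein collections. Fixed K=6 is at least as accurate on PDB, SwissProt and bacterial genomes, and remains reasonable if you can accept covering up to a quarter fewer sequences.

Staging may work by catching families of different size and divergence each at a suitable K, but this isn't proven, and it may instead lock in small, pure fragments that majority-label scoring rewards. That scoring never penalises splitting a family. Before treating frozen leaves as whole families, count how many clusters each known family spans, and merge leaves where needed.

When you need more coverage for annotation transfer, freeze the assignments you have and raise K in stages rather than reclustering everything at a large K.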